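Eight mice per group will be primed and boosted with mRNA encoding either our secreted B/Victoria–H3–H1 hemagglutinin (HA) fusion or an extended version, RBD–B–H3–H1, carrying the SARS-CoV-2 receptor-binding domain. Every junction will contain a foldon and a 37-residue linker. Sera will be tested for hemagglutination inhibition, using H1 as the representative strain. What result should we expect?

Comments. One segment is being asked to speak for an entire altered chain. An addition can affect joined domains unequally, so a tolerant one can conceal losses elsewhere.

Expect H1 titers to hold while the unmeasured B response, and possibly H3, falls. You would then pass a weakened vaccine. B HA does poorly behind RBD even with these junctions, perhaps because it needs its N-terminus free. The limited mouse evidence gives the direction of the loss but no dependable size. Revise as follows.

1. Leave B HA directly after the signal peptide and append RBD after H1, an order that preserves all three HA responses.
2. Keep the foldons and linkers, and check that the product is secreted whole.
3. Assay B, H3 and H1, comparing each with the original fusion as a geometric mean titer ratio with a confidence interval.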